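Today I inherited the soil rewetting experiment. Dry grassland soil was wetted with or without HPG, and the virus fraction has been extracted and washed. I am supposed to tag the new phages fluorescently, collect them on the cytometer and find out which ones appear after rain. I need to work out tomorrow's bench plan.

Each phage's signal comes from dye clicked onto its tiny allotment of protein, so the standard half hour could leave it buried in noise. I'll give it six hours, sealed and dark at room temperature, using argon-bubbled solutions and only 0.1 µM AF647-picolyl-azide. The fresh mix also needs 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of ascorbate and aminoguanidine. That can improve brightness and background while leaving DNA amplifiable. I can't assume a seawater recipe suits soil, so I'll run 30-minute aliquots too, judging each duration against its own no-HPG control.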